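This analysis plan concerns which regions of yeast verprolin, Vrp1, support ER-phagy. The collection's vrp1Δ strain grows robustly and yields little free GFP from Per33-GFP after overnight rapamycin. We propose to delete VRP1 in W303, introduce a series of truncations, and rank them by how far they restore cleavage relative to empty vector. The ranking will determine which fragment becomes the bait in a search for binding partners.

Collection phenotypes come from strains passaged many times, during which sick mutants can be overtaken by suppressed descendants that retain the screened defect. Verprolin loss normally causes severe actin-patch defects and temperature sensitivity, so we expect our new empty-vector strain to survive overnight treatment poorly. The ranking could then reflect rescue of survival and select the wrong bait.

We will first spot collection, parental and fresh strains at 25 and 37 °C, and measure death after three and 16 hours of rapamycin. Growth provides only indirect evidence of suppression. If fresh nulls remain viable, the original endpoint stands.

Otherwise, we will express the truncations in a Vrp1 degron strain, add 250 µM auxin for 90 minutes, confirm depletion, and add 200 ng/mL rapamycin. Because depletion may also kill overnight, we will rank fragments by the rise in the percentage of Atg11 puncta overlapping Atg40 between zero and three hours. Vehicle and auxin-treated untagged controls should roughly triple.

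This ranks an early step only. We will measure overnight degradation in myo5Δ and check bulk autophagy with Pho8Δ60.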